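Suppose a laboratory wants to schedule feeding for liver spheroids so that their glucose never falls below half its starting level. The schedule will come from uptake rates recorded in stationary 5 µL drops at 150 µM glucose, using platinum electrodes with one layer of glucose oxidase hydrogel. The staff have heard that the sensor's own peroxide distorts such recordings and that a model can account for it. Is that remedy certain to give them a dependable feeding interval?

No, although it is the first remedy to try. Under these conditions peroxide accumulates and takes hours to clear, raising tissue-free current by roughly half even after evaporation correction. A flow calibration therefore overstates the glucose remaining, and feeding would come too late.

Begin by measuring the interference with tissue-free drops and enzyme-free coated electrodes. If it is substantial, record for hours, calibrating under flow before and afterward. Fit the volume as V(t) = V0 − E·t, and then fit the background-subtracted current:

I·V(t)/V0 = a·exp(−kP·t) + c·exp(−k·t).

This assumes good mixing, a linear sensor and first-order uptake. As a working assignment, let the faster rate be glucose depletion, k, and the slower be peroxide clearance, kP. Reject fits with complex exponents, which cannot separate the two.

Estimated glucose is C(t) = C0·exp(−k·t)·V0/V(t), and the candidate interval ends when it reaches 75 µM. Harvest spheroid drops before, near and after that time for an independent glucose assay. Adopt the interval if the assay agrees, and otherwise set the schedule from the assayed concentrations.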